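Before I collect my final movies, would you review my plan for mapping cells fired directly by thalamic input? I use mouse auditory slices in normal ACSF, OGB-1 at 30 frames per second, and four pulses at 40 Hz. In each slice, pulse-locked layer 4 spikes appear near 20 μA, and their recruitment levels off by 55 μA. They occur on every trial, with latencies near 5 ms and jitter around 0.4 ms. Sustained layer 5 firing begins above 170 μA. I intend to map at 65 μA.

Your plan is sound. Mapping below the threshold for network bursts, or UP states, fails when those bursts need less current than direct spiking does, as can happen in auditory slices. Reducing the current then loses the cells of interest, and the network has to be suppressed with high-divalent ACSF. In your slices, reliable short-latency spiking has already leveled off at about a third of the burst threshold. Go ahead at 65 μA in normal ACSF.

1. Center the imaging field on the largest early field response in layer 4.

2. Keep an electrode in layer 5 during acquisition, filtering at 0.5–3 kHz for multiunit activity. Discard any trial with sustained firing, because the movies cannot distinguish direct spikes from those that follow through the network.

3. Deliver your usual train and watch that the early field potential stays stable through the session.

4. Average at least nine accepted trials. Score a cell as responsive when its ΔF/F exceeds three baseline standard deviations over roughly 130 ms. A sparse map is plausible and is no reason to increase the current.

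5. Make cell-attached recordings during imaging to learn how often you detect known spikes. At your frame rate, expect to catch nearly all cells that spike once per trial, but only around two thirds of those that spike on alternate trials.

6. Patch a subset of the mapped cells and look for latencies under 10 ms with jitter under 1 ms. Your existing recordings meet these criteria, but an absence of bursts does not establish that every imaged response is monosynaptic.

7. End with CNQX plus APV. Exclude cells that keep firing with excitatory transmission blocked, since they are probably activated antidromically.

Continue running your intensity series on each new slice to set its working current.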